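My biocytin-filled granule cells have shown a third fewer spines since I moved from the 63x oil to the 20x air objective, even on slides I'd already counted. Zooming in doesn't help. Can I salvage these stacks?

Probably not for absolute spine density, but you can reimage the slides. A 20x air objective usually has a numerical aperture of 0.8 or less, against about 1.4 for the oil, so thin spines fade or merge with the shaft. The refractive index mismatch adds blur with depth, and zooming only enlarges that blur.

Go back to the 63x oil and match your original settings. If you don't have them, these are good defaults:

- Use 60 to 80 nm pixels, 0.2 µm z-steps and a pinhole of 1 Airy unit.
- Choose dendrites at a consistent depth, reasonably near a #1.5 coverslip.
- Set the gain so thin spines are visible without the shaft swamping them.

Start with a segment you've already counted at 63x. Recovering the old number confirms that the slides haven't deteriorated. If you switched for working distance, try a high-aperture glycerol or silicone objective suited to your mountant.

The 20x stacks remain useful for dendritic length, branching and finding your segments again, once you correct the z-scale for the index mismatch. If reimaging is impossible, deconvolve them and compare only groups imaged identically, reporting the result as detectable spines. Don't scale the counts up to replace the missing third, because the loss depends on spine shape, which may differ between groups.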